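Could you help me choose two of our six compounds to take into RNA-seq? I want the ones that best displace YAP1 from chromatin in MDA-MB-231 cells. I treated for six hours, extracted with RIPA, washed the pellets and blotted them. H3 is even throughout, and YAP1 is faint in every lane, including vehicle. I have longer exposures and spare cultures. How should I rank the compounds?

Crosslink fresh cultures before lysis, and rank from those. RIPA can strip YAP1 while H3 stays put, so your faint bands may conceal real differences.

Give rinsed cells 1 mM fresh DSP, a cleavable crosslinker, in PBS for 30 minutes at room temperature. Quench with 30 mM Tris pH 8.0 for 15 minutes and rinse. Lyse in reductant-free detergent buffer containing 6 M guanidine hydrochloride, which removes most background while crosslinked YAP1 remains with chromatin. Pellet at 15,000 × g for 10 minutes at 4°C and wash five times with PBS. Sonicate in LDS buffer with DTT, then heat at 70°C for 10 minutes.

Load equal cell equivalents and rank by pellet YAP1/H3 relative to vehicle, trusting only large, repeatable changes. Confirm actin depletion, and test your finalists by micrococcal nuclease release, since insolubility does not prove binding.

Support is mainly qualitative, and washout varies between labs for unknown reasons, so include dishes without DSP and matched immunofluorescence. To learn whether a compound simply moves YAP1 into the cytoplasm, use ordinary fractionation checked against those images.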